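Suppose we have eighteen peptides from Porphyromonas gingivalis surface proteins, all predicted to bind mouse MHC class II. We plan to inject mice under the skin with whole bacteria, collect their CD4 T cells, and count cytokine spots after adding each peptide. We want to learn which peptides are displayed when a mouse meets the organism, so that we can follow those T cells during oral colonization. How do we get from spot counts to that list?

The detail that matters is that whole bacteria do the priming. A peptide well rises above background only if enough cells specific for that peptide expanded in the mouse. The count therefore reflects both natural presentation and expansion, and a blank cannot tell us which was lacking.

With P. gingivalis, subcutaneous bacterial priming can miss an epitope whose T cells are detectable by tetramer after oral colonization. The evidence is one gingipain epitope, with no control for priming. The response may be divided among too many epitopes, or the priming may just be weak.

Either way, we need to secure expansion first and test presentation separately. Peptide in adjuvant expands rare cells. Recall with peptide shows that they are present, but says nothing about processing, since synthetic peptides can load directly onto class II. Bacterial proteins generally require uptake and proteolysis, so recall of those same cells with bacteria supplies the missing test. The procedure follows.

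1. Divide the peptides into two pools of nine. Inject each subcutaneously at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant, and give control mice adjuvant alone.
2. On day 12, purify CD4 cells from draining nodes and spleen. Plate 5 × 10^5 with 3 × 10^5 naive splenocytes, irradiated at 2000 rads, in 200 µl.
3. Give separate wells three-peptide subpools (25 µg/ml per peptide), killed bacteria (1 × 10^8 CFU equivalents), no antigen, or ConA (2.5 µg/ml).
4. Develop IFN-γ and IL-17A ELISpots after 46 hours.
5. Where peptides and bacteria both recall, prime new mice with the positive subpool and test its single peptides alongside bacteria.

Take the peptides that pass both recalls into tetramer enrichment at 25 nM, comparing colonized with sham mice.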